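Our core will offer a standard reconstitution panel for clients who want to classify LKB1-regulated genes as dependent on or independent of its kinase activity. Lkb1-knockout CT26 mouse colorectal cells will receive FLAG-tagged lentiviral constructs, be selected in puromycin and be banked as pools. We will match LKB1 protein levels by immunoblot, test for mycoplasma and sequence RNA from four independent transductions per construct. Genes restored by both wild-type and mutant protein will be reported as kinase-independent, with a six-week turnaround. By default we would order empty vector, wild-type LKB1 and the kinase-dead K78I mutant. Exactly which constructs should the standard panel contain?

I need to work out what could put a gene in the kinase-independent column wrongly. Transduction and puromycin affect expression, but the empty vector goes through both. Integration effects average out in pools, and four independent transductions cover chance differences between them. LKB1 can slow growth, so selection may favour low expressers, but the immunoblot should catch a serious mismatch. The FLAG tag is shared by both proteins.

Once made, the protein joins STRAD and MO25 and phosphorylates AMPK and its relatives, including the SIKs. Those kinases each act on many substrate molecules, which in turn control transcription. So a small amount of LKB1 activity can go a long way, particularly with lentiviral expression above the endogenous level and days for the effects to accumulate. Matching mutant to wild type on a blot tells me nothing about that. The report needs the mutant to be effectively inactive in cells.

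K78I removes the lysine that positions the ATP phosphates. Such substitutions cripple kinases but do not always silence them, and I have a recollection, which I wouldn't treat as settled, that K78I retains some downstream signalling. If it does, the genes most sensitive to LKB1 activity would be restored by both constructs and labelled independent. All four replicates would agree, and the three-construct panel would give no warning in the RNA data.

D194A disables catalysis differently, by removing the magnesium-binding aspartate of the DFG motif. I could just swap it in, but any single mutation may also disturb a scaffolding function. Having both makes disagreement visible, and takes me from twelve libraries to sixteen, run in parallel within the six weeks.

With K78I alone, the risk of giving clients false kinase-independent calls is too plausible to build into a standard service. I'll order empty vector, wild-type LKB1, K78I and D194A, with the same backbone and tag. I'll call a gene independent only when wild type and both mutants restore it, and report disagreements between the mutants as unresolved.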